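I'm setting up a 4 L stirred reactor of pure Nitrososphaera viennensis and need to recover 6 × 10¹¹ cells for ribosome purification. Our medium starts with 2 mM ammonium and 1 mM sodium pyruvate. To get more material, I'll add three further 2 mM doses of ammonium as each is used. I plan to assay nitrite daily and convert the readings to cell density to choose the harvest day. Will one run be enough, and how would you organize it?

One run could be enough, but raise the pyruvate first. Although these cells fix CO2, they rely on pyruvate to destroy the peroxide they generate, and it is consumed in doing so. With your recipe, growth could end while nitrite keeps climbing, and your conversion would promise cells that do not exist.

1. Add up all the ammonium, including doses, and supply at least half that amount of pyruvate. Your 8 mM total calls for 4 mM, or 1.76 g of sodium pyruvate altogether in 4 L. The true minimum is unknown, so let counts confirm that this suffices.
2. Hold pH at 7.5 and sparge with air containing 0.5% CO2, since plain air can slow growth. Check regularly for bacteria, which pyruvate encourages.
3. During early growth, divide the increase in cells/mL by the increase in nitrite. Expect around 3–3.5 × 10⁷ cells/mL per mM.
4. Continue counting after every dose and just before harvest. Fluorometric measurement of extracted DNA is a quicker substitute once calibrated against qPCR.
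5. If counts flatten while nitrite rises, check your additions, restore the ratio and count again to confirm that growth resumes. Do not wait for nitrite production to slow.
6. Calculate harvest volume as cells needed ÷ (measured density × recovery fraction). If the culture ran short and you cannot get a fresh count, use the last measured density.
7. Afterward, drain, rinse and refill the vessel with sterile medium. Prompt nitrite formation reveals wall biofilm, which would invalidate any kinetic estimates from the run.

With enough pyruvate, full conversion should give roughly 2.4–2.8 × 10⁸ cells/mL. Taking the lower figure and assuming 70% recovery, you would need about 3.6 L. That leaves little margin, so substitute your own recovery figure and count before draining.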